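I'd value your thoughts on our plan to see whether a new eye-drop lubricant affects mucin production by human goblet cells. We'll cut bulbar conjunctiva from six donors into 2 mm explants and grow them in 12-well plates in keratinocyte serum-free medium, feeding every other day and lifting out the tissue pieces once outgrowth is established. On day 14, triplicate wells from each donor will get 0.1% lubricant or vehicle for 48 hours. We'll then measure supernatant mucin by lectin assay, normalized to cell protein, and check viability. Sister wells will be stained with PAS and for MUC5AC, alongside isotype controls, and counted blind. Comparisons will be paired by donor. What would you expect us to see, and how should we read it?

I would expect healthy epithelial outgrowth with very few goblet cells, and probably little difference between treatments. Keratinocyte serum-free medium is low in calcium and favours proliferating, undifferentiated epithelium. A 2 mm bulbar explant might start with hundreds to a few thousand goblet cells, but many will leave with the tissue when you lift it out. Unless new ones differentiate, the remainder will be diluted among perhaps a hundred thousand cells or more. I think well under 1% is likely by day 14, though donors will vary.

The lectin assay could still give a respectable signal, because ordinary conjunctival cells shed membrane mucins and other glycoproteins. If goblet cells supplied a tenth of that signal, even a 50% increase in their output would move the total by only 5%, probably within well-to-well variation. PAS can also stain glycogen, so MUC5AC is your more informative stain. Counting positive cells still leaves open when their mucin was made. Goblet cells arrive from the donor already loaded, and a medium that favours undifferentiated growth may not keep their mucin genes active. Cells that had stopped synthesis could then go on staining and slowly releasing their stores. Both arms might look alike and apparently functional, with no production for the lubricant to alter. I cannot tell from the design how quickly that would happen, but two weeks makes it a serious risk, and none of your readouts excludes it.

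Grow the first donor alone, saving RNA from its fresh epithelium, and measure MUC5AC transcript in outgrowths at days 7 and 14 against that starting level. Believe a negative only if the reference genes and the fresh sample amplify. If expression remains substantial and steady, continue with the other five. If it has collapsed, treat fresh tissue instead, however good the staining looks, because unchanged secretion from those outgrowths could not show that production was preserved.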